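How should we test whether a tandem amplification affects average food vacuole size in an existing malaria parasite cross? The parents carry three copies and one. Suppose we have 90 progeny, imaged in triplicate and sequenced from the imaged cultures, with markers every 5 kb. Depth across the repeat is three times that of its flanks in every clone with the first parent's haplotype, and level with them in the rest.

Mapping by markers would use ancestry to represent dosage. That fails when an array changes size between unchanged flanks, because offspring that have lost copies still count as amplified and dilute the effect. One then has to test each offspring's copy number directly, within each genotype at any major locus.

Your depths, however, are copy counts from the very cultures imaged, and each matches the appropriate parent. Haplotype and dosage sort your clones into identical groups.

Run the ordinary linkage scan. Average the three replicates for each clone, set the significance threshold by permutation, and report the effect at the array's markers with its confidence interval.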